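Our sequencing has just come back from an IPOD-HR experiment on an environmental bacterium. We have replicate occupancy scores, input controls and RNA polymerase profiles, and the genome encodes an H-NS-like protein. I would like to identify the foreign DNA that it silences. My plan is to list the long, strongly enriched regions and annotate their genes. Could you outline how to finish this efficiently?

A quick enrichment list could credit your silencer with the wrong genes and omit its real targets. Some bound DNA is depleted during interphase recovery. In *Vibrio cholerae*, AT-rich foreign regions overlapping H-NS frequently give sustained negative scores, while positive domains tend toward higher GC and metabolic genes.

Search in both directions. Smooth at 256 bp and 512 bp, then seed wherever the coarser track's median over at least 1,024 bp tops the finer track's 90th percentile. Extend while that holds, halting at zero crossings. Reverse the signs, reset the threshold and collect a second, separate class.

Next, verify that each negative domain is depleted relative to input before polymerase subtraction, which can itself carve dips at active genes. Keep reproducible, well-mapped domains with little polymerase.

Before any composition filtering, test both classes for AT content and mobile elements with length-preserving permutations, and inspect any known silenced islands. Your organism's sign cannot be assumed, so treat the calls as tentative until binding data or derepression in a deletion mutant supports them.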